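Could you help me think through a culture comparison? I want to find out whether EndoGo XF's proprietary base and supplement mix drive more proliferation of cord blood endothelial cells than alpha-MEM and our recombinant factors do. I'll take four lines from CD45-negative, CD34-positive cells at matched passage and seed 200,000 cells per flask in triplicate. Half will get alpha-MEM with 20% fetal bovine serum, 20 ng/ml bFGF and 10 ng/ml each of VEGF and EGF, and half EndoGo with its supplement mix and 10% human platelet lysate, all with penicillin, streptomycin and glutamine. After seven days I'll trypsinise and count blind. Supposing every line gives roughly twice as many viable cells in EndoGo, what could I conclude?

Endothelial cells in culture respond to everything in the medium, and the serum or its substitute supplies much of the growth stimulus. Human platelet lysate carries the contents of platelet granules, including PDGF, EGF, bFGF and VEGF, along with plasma proteins and lipids. It often expands cord blood endothelial cells better than fetal bovine serum does.

You could therefore conclude that EndoGo with its supplements and 10% lysate yields about twice as many viable cells as your current recipe, but you couldn't credit the proprietary base and supplements. Could the lysate alone explain the gain? It readily could, because twofold is just one extra doubling in seven days, and only the EndoGo flasks receive it. Your recombinant factors don't reproduce that mixture, and replication and blind counting can't separate ingredients that always go together.

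Add alpha-MEM with your factors and 10% lysate from the same lot, matching any heparin. If EndoGo still wins, its formulation contributes. If alpha-MEM catches up, switching from serum to lysate is enough to explain the gain.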